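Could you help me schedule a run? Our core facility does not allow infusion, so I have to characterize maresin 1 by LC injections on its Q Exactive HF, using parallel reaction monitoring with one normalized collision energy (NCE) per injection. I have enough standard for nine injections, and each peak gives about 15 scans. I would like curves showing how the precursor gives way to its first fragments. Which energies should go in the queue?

Most people would queue NCE 10, 12, 14 and 16 first. On this instrument, however, mediator spectra often barely change below about 18, whether the sample arrives by syringe or column. Those four injections could buy you one spectrum.

Queue only 10, 18 and 20, then pause. Extract ions within 5 ppm, divide by each scan's summed intensity, and compare the settings against the scatter across each peak. If 10 matches 18 and 20 differs, spend the remaining injections on 21, 22, 24, 27, 32 and 40. If 20 also matches, search higher for the first change and cluster there. If 10 and 18 differ, move some injections between them. This check matters because 18 is a guide from one instrument and may not hold for every mediator.

Fit each ion using the energies from the edge of the flat stretch upward, since smooth curves can describe that stretch poorly. Quote predictions only above the edge. For any fragment already present at 10, report that its onset could not be measured.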